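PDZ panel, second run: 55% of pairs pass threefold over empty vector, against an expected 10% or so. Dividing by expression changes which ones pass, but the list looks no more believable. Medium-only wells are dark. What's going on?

Most likely empty vector is too low a baseline. An unfused reporter fragment may express poorly, so ordinary nonspecific complementation passes threefold. Dividing by expression can't fix that, and favors poorly expressed pairs if background rises less than proportionally. Dark medium only excludes reagent background.

1. Plot log signals as a PDZ by ligand heat map. Bright rows or columns suggest abundant or sticky constructs. Subtract row and column medians, then shortlist pairs about three robust standard deviations above the rest.
2. If the run includes a few dozen presumed nonbinders spanning your expression range, fit their log signal against log(PDZ expression × ligand expression). If they follow a tight line, rank pairs by height above it, cutting at the nonbinders' 95th percentile.
3. If nearly everything is bright, suspect overexpression and retest a few pairs with tenfold less DNA.
4. Validate against ligands lacking their last three residues, which should abolish canonical binding. Keep ligand tags N-terminal so the C terminus stays free.

Use those truncations as your baseline if rescoring fails, or for promiscuous domains, whose real partners median subtraction can hide.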